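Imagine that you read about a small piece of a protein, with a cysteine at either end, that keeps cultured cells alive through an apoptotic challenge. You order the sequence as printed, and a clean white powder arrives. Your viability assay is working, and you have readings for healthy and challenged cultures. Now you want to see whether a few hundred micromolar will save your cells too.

Before you pipette, read the certificate, because identical residues can give opposite outcomes. The published peptide may have been acetylated and amidated, while yours probably has free ends, marked H- and -OH. If so, expect injury instead of rescue at that dose. Check the original methods and order both caps. Evidence for this toxicity is limited, so try each form alone from 10 to 600 μM. Subtract the blank from treated and untreated readings, divide the first by the second, and attempt protection only where about nine tenths or more remains.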